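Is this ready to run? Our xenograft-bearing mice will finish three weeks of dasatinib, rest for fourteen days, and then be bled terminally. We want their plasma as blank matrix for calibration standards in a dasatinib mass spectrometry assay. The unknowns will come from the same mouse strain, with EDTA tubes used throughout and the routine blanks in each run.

Best answer. Most people would ask about matrix mismatch, but your strain and anticoagulant are the same throughout.

You are treating previously dosed animals as clean, which goes wrong when disappearance from blood is taken to mean recovery of tissue. After weeks of dasatinib, tumors can keep reduced phosphorylation of Src family kinases and their substrates for one to three weeks, so these mice would make poor signaling controls.

Your only measurement, though, is drug concentration in plasma, which is exactly what plasma clearance describes. With a half-life of hours, fourteen days amounts to dozens of half-lives, and the tumor's phosphorylation doesn't enter into your assay. Collect the plasma and prepare the standards as planned.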